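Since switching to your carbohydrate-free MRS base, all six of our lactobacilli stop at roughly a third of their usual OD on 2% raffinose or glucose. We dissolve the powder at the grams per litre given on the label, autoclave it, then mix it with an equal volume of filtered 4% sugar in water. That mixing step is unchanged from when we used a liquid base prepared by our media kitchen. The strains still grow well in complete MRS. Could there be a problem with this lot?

The likeliest cause is that the base is ending up at half strength. The label amount normally gives 1x medium, so adding an equal volume of sugar solution halves the peptides, yeast extract, manganese and buffer. Your media kitchen probably supplied a 2x base, which they can confirm.

Either of these will give full-strength base with 2% sugar:

1. Dissolve twice the labelled grams per litre, autoclave, and mix 1:1 with 4% sugar as before.
2. If the concentrate darkens or precipitates heavily, dissolve one litre's worth of powder in 900 mL, autoclave, cool, and add 100 mL of filtered 20% sugar. Raffinose may need gentle warming to dissolve at that concentration.

To confirm, grow one or two strains overnight on glucose in your current preparation and the corrected one, alongside complete MRS and a sugar-free control. The corrected medium should come close to complete MRS.

If it still falls short, check that the final pH matches the label, usually about 6.2 to 6.5. Then compare the ingredients with your kitchen's recipe, since some carbohydrate-free bases omit meat extract or need Tween 80 added separately, usually at 1 mL per litre. If strength, pH and ingredients all match, send us the lot number and those OD readings so we can investigate the lot.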